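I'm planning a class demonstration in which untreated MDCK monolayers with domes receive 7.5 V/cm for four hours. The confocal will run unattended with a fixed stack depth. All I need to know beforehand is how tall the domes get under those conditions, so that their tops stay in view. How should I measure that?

A size change under a stimulus can have several sources, which matters whenever you attribute it to just one. In your cultures, the field sets the monolayer crawling, and that probably compromises the dome rims. Domes that would swell in a stationary sheet can therefore collapse, misleading anyone who wants the direction of fluid transport.

You only need their actual height. Any collapse caused by migration will occur in class too, so it belongs in your measurement.

Rehearse on a few untreated cultures of the same age, using the same chamber, medium and field. Take generously deep stacks with 1 µm slices every ten minutes, starting an hour before stimulation. Find the greatest height reached at any time, baseline included, and set the stack depth a comfortable margin above it.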